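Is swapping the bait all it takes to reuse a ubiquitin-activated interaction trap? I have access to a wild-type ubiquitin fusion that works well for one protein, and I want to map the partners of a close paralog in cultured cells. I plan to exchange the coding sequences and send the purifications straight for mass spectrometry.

No, a paralog can fail in the same design. In U2OS cells, HSP70 works with wild-type ubiquitin, but its relative HSC70 yields almost no significant partners, possibly through degradation triggered by chains on lysine 48. With K48R ubiquitin, HSC70 yields hundreds or more, so build HSC70 traps that way.

For other baits, express both versions beside their matched nonconjugating ΔGG controls. Check bait levels, conjugate ladders and recovery of known partners, accepting wild-type only if its enrichment is comparable. Make K48R your first candidate, and run that comparison before submitting samples.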